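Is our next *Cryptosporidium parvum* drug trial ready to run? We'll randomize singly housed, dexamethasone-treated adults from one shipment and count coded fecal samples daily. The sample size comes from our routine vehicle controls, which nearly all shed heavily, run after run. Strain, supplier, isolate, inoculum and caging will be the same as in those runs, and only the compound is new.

The individual cages made me pause, since isolating subjects to gain independent replicates can change the response under study. With this parasite, immunosuppressed mice kept alone can shed much less than mice in fours, and around four in ten may never shed detectably. Why is unknown. The damage to a trial comes when controls shed too little for a drug's effect to show.

Your own controls answer that concern. They shed reliably under exactly the housing you intend, and your sample size rests on their counts, so any effect of isolation is already included. Regrouping would trade that known baseline for an unmeasured one and introduce correlation between cagemates.

Go ahead with single cages and the planned numbers, treating each mouse as an independent replicate.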